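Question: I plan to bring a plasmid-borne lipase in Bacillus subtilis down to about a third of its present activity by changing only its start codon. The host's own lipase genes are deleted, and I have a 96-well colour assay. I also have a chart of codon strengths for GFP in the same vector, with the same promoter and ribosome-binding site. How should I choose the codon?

Best answer: Background from native lipases is the usual worry, but your deletions take care of that. I would think harder about using a ranking obtained on a different construct. Such rankings absorb the properties of whatever they were measured on, and predict that everything else will behave alike. RNA editing has an example: some enzymes that erase methyl marks work when guided to a spot beside the mark, yet another needs its guide directly over it, possibly because it grips RNA weakly.

Your chart describes codons followed by GFP. Its "one third" might leave the lipase near full strength, or nearly off, while the codon you need is listed as dead.

In E. coli, start codons shift severalfold and swap ranks between genes despite identical upstream sequences, and even GTG can shift about twofold. In Bacillus this is a suspicion, which comparing a few codons on both genes would test. You can reach your target either way by screening the lipase itself. Check its first few codons for other in-frame starts, randomize the start to NNN, and sequence the pool to confirm an even mixture. Assay about 100 colonies against the parent, correcting for biomass, then sequence, rebuild and retest those nearest a third.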